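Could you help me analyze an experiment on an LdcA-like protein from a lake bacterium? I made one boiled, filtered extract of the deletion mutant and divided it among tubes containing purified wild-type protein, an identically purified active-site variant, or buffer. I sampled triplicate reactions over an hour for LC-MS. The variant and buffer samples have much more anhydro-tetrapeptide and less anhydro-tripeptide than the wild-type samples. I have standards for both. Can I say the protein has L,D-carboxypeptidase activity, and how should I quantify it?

Convert both peaks to molar amounts and check that tripeptide appears as fast as tetrapeptide disappears. That balance is your main evidence, and the ordinary substrate-and-product reading applies.

The reading becomes unsafe when extracts from different strains are compared. Each strain's fragments then come from its own wall, and a missing periplasmic L,D-transpeptidase can resemble a missing cytoplasmic carboxypeptidase. All your tubes came from one boiled extract. Whatever the wall contributed is identical in each, so you need no sacculus profiles or import mutants to answer this question.

I would proceed as follows.

1. Confirm both compounds against your standards by retention time, accurate mass and fragmentation. The product should be lighter by one alanine residue, or 71.037 Da.
2. Calibrate each compound separately, preferably by adding standards to the extract, because the two may ionize differently.
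3. Subtract each tube's starting amounts, then plot tripeptide gained against tetrapeptide lost. A slope near one supports simple removal of the terminal D-alanine.
4. Plot tripeptide against time and fit the early, linear portion for each reaction. If much of the substrate was gone by the first sample, repeat with less protein.
5. Subtract the buffer rate and divide by the mass of protein added. Give the mean and spread of the three reactions, noting that they share one extract.
6. Treat the variant in the same way. A rate close to that of buffer argues against a contaminating enzyme from the purification.

If the amounts balance, state that the protein has L,D-carboxypeptidase activity on anhydro-tetrapeptide in vitro. Report the specific activity with the starting substrate concentration, pH and temperature, and call it an apparent value, since other compounds in the extract may compete for the enzyme.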